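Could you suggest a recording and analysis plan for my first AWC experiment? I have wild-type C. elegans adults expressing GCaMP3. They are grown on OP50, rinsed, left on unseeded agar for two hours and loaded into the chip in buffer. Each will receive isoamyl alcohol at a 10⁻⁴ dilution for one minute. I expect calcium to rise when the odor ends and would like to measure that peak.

Your expectation is reasonable, and you can use the standard analysis. The time to expect a flat average is when adults come directly from food, which can switch off the removal response. Yours have spent two hours on unseeded agar, so they are already food-deprived.

1. Keep your preparation as it is. Note when each worm leaves the lawn and when stimulation begins, and keep that interval consistent, including time in the chip.

2. Record a baseline in buffer, deliver the one-minute pulse, and continue imaging long enough after removal to capture the rise and its decay. Use the same illumination and timing throughout.

3. Collect at least ten animals with odor and at least ten with buffer-only switches, all prepared alike. The odor-free recordings will reveal switching artifacts and any spontaneous transients, which can increase with longer starvation.

4. Measure fluorescence in the AWC cell body and subtract background. Define F₀ as the mean over a fixed baseline window, identical for every recording, and calculate ΔF/F₀ = (F − F₀)/F₀.

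5. Take each animal's peak within a preset window after removal. Plot these individual values alongside the mean trace.

6. Extract peaks from the buffer-only recordings in the same way and compare the groups. Even pure noise has a positive maximum, so the control peaks are the proper reference.

If the rise clearly exceeds those controls, report it as the usual AWC odor-removal response, and state the time off food in your methods. Findings on feeding differ among laboratories, and no universal waiting time is established, so use your first recordings to confirm that your preparation responds reliably. Nothing you describe calls for changing the protocol before you start.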